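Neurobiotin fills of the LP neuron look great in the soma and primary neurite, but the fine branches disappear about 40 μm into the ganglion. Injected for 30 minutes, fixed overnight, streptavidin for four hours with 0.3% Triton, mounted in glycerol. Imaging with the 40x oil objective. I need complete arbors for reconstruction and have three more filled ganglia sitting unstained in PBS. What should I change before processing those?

I'd stain much longer and clear the ganglia. Four hours is short for streptavidin to penetrate dense neuropil, so you probably labeled mainly the outer shell. Scattering and the mismatch between glycerol and immersion oil then dim whatever is labeled deeper down.

Remove any remaining sheath and permeabilize overnight in PBS with 0.5 to 1% Triton. Incubate in streptavidin at about 2 to 4 μg/mL in the same buffer for 48 to 72 hours at 4°C, rocking in the dark, then wash for a day with several changes. Alexa Fluor 568 or 647 gives less background than a green dye.

Dehydrate through 30, 50, 70, 90 and twice 100% ethanol, ten minutes each, then clear and mount in methyl salicylate, which closely matches your oil. Cloudiness means residual water, so go back to fresh absolute ethanol. The tissue will shrink, so photograph it before and after. If true diameters matter, use an aqueous medium such as RapiClear 1.52 instead.

Before committing all three, wash the glycerol out of your stained ganglion, clear it and reimage. If the branches reappear, the loss was optical. If they only appear after rehydrating and restaining, it was penetration. If they fade with distance along the neurite, even near the surface, the fill was incomplete. Tyramide amplification may rescue a faint fill, but future cells would need about an hour of injection and one to two hours of diffusion before fixing.

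Check your objective's working distance too, since many 40x oil lenses reach only about 200 μm. Mounting between two coverslips with a thin spacer lets you image from both sides, and increasing laser power with depth helps retain the finest branches. Take one ganglion all the way through first, keeping the other two at 4°C in PBS with 0.02% azide.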